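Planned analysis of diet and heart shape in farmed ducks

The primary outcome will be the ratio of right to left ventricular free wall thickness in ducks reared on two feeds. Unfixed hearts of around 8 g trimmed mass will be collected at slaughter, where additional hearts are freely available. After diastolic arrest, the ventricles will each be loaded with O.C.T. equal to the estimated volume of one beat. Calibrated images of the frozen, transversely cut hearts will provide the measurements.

A ratio obtained this way could mistake preparation damage for an effect of feed. Bird hearts frozen with a whole beat's volume of O.C.T. can split along the right ventricular wall, which supplies our numerator.

We will therefore begin at half that volume, calculated per ventricle as 0.0875 × M^1.05 mL for a trimmed mass of M grams. An 8 g heart will take about 0.78 mL.

This starting point comes from smaller hearts of other species, so a few of the additional hearts will be used to settle the fraction. Their right walls will be examined both unfrozen and after sectioning. Early tears will lead us to reduce the injection and look for trimming injuries, while tears appearing only after freezing will be tackled first by lowering the volume. Flattened cavities will be given more medium only once leakage is ruled out.

For each bird, the ratio will use means of ten readings per wall in each of the final two consecutive sections, moving apically, that retain the right atrioventricular valve. Both feed groups will be prepared at the one fraction that preserves walls and cavities, and then compared.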